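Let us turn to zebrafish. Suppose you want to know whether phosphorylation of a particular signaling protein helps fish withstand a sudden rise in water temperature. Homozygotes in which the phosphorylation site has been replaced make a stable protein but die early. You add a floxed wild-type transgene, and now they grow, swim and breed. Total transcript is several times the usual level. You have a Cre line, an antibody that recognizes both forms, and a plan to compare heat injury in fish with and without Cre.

A large excess of mRNA can produce very little extra protein. Development may get by on that little, while an acute stress demands far more. Your thriving Cre-negative fish could therefore be partial mutants, and if both groups suffer in warm water, you might wrongly decide that the site hardly matters.

So the reference should be heterozygous siblings, which retain a native wild-type allele, carrying the transgene but no Cre.

Next, blot the target tissue. Divide total protein in carriers by that in fish without the transgene, and call the ratio R. The wild-type share in homozygotes is roughly (R − 1)/R. If R were 1.25, that would be one fifth, against a heterozygote's nominal half. This assumes that mutant protein stays constant, and we know of no safe threshold.

The evidence for this failure is narrow and comes from mice, so test your own fish. Challenge homozygous and heterozygous carriers, with and without Cre, over the whole planned period, using humane endpoints. Schedule sampling before the weakest group declines. Rescued fish qualify as controls only when their signaling, injury and survival match the heterozygotes'.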